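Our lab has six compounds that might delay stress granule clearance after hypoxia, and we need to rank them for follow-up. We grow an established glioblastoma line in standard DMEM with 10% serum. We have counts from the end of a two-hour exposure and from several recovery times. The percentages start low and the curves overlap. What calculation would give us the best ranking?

Most people would divide each recovery count by its starting value and compare the curves. Consider, however, what produces those counts. If A is the fraction of cells that assemble granules and R(t) is the share of those still positive at time t, the observed fraction, ignoring background and new assembly, is F(t) = A × R(t). Thus R(t) = F(t)/F(0), which is mostly noise when A approaches zero.

Your medium may be keeping A small. Many DMEM formulations contain 1 mM sodium pyruvate, which can stop hypoxic granules from forming. Deoxygenating the medium leaves it there. Measuring clearance therefore starts with securing assembly.

1. Check your formulation. Pilot growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate, each in hypoxia and normoxia. The evidence covers few glioblastoma lines, so establish what concentration inhibits yours. Select the shortest exposure giving clear induction while normoxic cells remain negative.
2. Grow cells as usual. An hour before exposure, rinse and replace the medium with high-glucose DMEM containing glutamine and 10% serum but no sodium pyruvate. Add compounds or vehicle now, handling normoxic controls identically.
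3. Immediately before gassing, withdraw half the medium to reduce dissolved oxygen.
4. Flush for ten minutes to reach less than 1% oxygen, preferably using nitrogen with 5% CO2 to protect pH. Begin with two hours in total, reflushing halfway.
5. Fix one set immediately and others after 15, 30, 60 and 120 minutes of recovery. Expect untreated granules to disappear within about half an hour.
6. Score cytoplasmic foci containing both TIAR and G3BP2 across about ten fields and at least 100 cells per condition, in triplicate. Report percent positive and granules per positive cell.

Now rank compounds by the area under R(t) relative to vehicle. Show F(0) alongside, since a compound may also alter assembly.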